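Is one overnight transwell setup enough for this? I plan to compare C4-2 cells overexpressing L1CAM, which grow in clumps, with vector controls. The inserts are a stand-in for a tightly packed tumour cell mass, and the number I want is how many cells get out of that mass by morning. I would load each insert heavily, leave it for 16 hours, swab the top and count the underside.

Yes, that setup answers your question. Trouble arises when a crowded insert is used to judge how well individual cells move. C4-2 cells with extra L1CAM cross less than controls in a dense, long assay but more in a sparse, short one, so a motility claim would need both.

You are asking how many cells leave a packed population, and whatever keeps them there is part of what you want to measure. Seed both lines equally, run your overnight assay, and report the ratio as escape from a crowded population.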